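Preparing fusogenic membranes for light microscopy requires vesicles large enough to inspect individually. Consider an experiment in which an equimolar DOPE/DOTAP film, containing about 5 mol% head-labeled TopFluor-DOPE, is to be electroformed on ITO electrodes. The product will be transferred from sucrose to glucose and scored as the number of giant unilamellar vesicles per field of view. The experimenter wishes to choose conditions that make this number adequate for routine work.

The vesicles counted in such a field are those that swelled from the film, enclosed sucrose, and sank through the lighter glucose. For this composition, the sequence fails without cooling. Standard DOPC conditions produce no giant vesicles, and plasma cleaning combined with a stronger, faster field produces only scarce multivesicular bodies that remain suspended.

Swelling is therefore carried out at 3 ± 1 °C. About 15 µL of lipid at roughly 1 mg/mL is spread on nitrogen-plasma-cleaned slides and vacuum-dried for 15 minutes. The chamber, with a 1 mm spacer, is filled with 150 mM sucrose and driven cold for three hours, at greater frequency and amplitude than DOPC requires.

The product then settles for 30 minutes at 20 °C in osmotically matched glucose, on glass precoated for 10 minutes with 1 mg/mL avidin. Ring-like bright domains and an absence of visible fluctuations are normal. Where the count is low, repeat the cold preparation at progressively higher amplitudes until it meets the needs of the experiment.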